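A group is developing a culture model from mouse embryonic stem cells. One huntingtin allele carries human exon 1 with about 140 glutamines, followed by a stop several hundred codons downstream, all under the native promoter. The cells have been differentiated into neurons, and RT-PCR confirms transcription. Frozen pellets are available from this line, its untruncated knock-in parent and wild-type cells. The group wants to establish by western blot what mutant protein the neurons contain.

A band appears only if a protein is made, loaded, retained and recognized. Roughly, signal is proportional to amount loaded × fraction retained × antibody binding. A native promoter keeps the first term small, so the other two become decisive.

1. **Binding determines the antibody.** A long repeat suggests 1C2, yet that antibody can miss endogenous exon 1-sized huntingtin on blots. Epitope masking is a possible but unproven explanation. Choose mEM48, which recognizes both soluble fragment and aggregates. Verify that the allele encodes its epitope just beyond the human proline-rich region, and titrate from 1:50 against positive and wild-type material.

2. **Retention determines the membrane.** PVDF can lose the fragment while holding longer forms, making the transfer look successful. Use nitrocellulose.

3. **Aggregation determines the preparation.** Protein can leave the soluble pool over time, so favor early harvests. Sonicate in RIPA containing protease inhibitors, load uncleared lysate on 4-12% Tris-glycine, and include the stacking region in the transfer to capture aggregates.

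4. **Anomalous mobility determines the standard.** With 140 glutamines, the fragment travels near 50 kDa on this gel, almost double its calculated mass, but can travel near 100 kDa on Tris-acetate. Markers alone therefore cannot identify it. Add brain lysate from a repeat-matched exon 1 transgenic mouse, expecting a far brighter band.

5. **Processing limits the interpretation.** Proteolysis and incomplete splicing can each generate an exon 1-sized product from a longer gene. That may be the only product visible, so the stop must be located by sequencing.

6. **Background determines the remaining lanes.** Wild type must lack the band. The truncated line should share it with the parent while lacking the parent's full-length mutant protein and larger fragments.

These premises come from mouse brain, where findings already differ between groups. Test them in the cultures by crossing the two antibodies with the two membranes on replicate lanes.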